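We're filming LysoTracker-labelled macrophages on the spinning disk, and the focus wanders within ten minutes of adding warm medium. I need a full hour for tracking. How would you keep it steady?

This is most likely thermal drift, since even warmed medium is rarely at exactly the dish's temperature. Use hardware focus lock if you have it (Perfect Focus, Definite Focus or equivalent), and make the addition smaller.

Warm the enclosure and objective for at least two hours, then let the clamped dish settle on the stage for 20 to 30 minutes. With only a stage-top incubator, add an objective heater, because an immersion lens draws heat from the coverslip. Keep the medium at chamber temperature and gently add any treatment as a tenth of the final volume at 10×, ideally through tubing so the lid stays on. If you need a full exchange, perfuse through an inline heater, or let things settle again if the first minutes don't matter.

Without focus lock, take stacks at 0.5 to 1 µm spacing with about 2 µm spare on either side, and register them afterwards. If that's too slow for tracking, run brightfield autofocus every minute or so. Keep laser power low, as LysoTracker bleaches and can damage lysosomes over an hour.

Do a mock addition first with fluorescent beads stuck to the glass. Gradual defocusing suggests temperature, while a sudden jump means the dish moved. If the beads stay sharp but the lysosomes blur, the macrophages are changing shape, and you'll need stacks even with focus lock.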